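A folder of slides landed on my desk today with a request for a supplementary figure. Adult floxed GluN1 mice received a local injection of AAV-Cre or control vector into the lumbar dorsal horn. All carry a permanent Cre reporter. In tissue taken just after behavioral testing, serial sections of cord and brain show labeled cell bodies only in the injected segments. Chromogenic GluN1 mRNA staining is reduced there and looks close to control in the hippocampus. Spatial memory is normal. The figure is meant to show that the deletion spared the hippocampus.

Most people would put matched hippocampal sections side by side and call the region spared. Before doing that, I should think about when such a comparison misleads.

It fails where Cre has been active in some of a region's cells. The color reaction is nonlinear, and expressing neurons in a crowded layer probably cover for neighbors that have lost the gene. Something like half could lack NMDA currents while the stain and behavior look almost normal. Hippocampal reporter labeling would therefore send me to the rig to score individual neurons.

Here, Cre was delivered to the spinal cord, and the only labeled cell bodies are in the injected segments. The reporter is permanent, so even brief activity should have left a mark. It also needs just one recombination event, whereas the knockout needs two, so it tends to overstate deletion. Nothing suggests that Cre ever acted in the hippocampus, and the usual comparison is the right one.

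First, I will confirm from the slide records that both groups were hybridized together and developed for the same time. Second, I will choose matching hippocampal levels from each mouse and photograph them with identical settings. Third, I will compare them with the group labels hidden, treating each animal as one observation. Fourth, I will place the hippocampal stain and reporter images beside those from the injected cord, which show that both methods detect recombination where it occurred. Finally, I will give spatial memory its own panel, with the animal count, and describe it as preserved task performance.

The legend can read: "Recombination was confined to the injected spinal segments. The hippocampus contained no reporter-labeled neurons, and its GluN1 mRNA staining was comparable to that of controls."

That supports the claim they want to make. I have no reason to request slice recordings, so I can assemble the figure today.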